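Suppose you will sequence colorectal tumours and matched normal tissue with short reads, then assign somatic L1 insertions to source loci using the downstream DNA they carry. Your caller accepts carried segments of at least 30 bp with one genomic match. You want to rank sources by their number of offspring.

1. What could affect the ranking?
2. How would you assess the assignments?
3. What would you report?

**Answer 1.** A quick ranking could understate sources whose offspring fail the filters. Among polymorphic SVAs in human assemblies, transductions can be just 9 bp, and longer ones can hit several loci. Ultra-short detection has not been established for L1 or short reads, so this is a reason to check your tumours.

**Answer 2.** Retain short 3′ segments as candidates. Where enough L1 sequence is recovered, choose possible sources from that sequence alone. Compare the segments with the DNA just past those sources' tails and past equally many unrelated L1 tails. Lower the cutoff only through lengths where source matches clearly predominate. For longer segments with several hits, try filtering by identity and excluding as origins hits followed by poly(A) or enclosed with an L1 in one target-site duplication pair. An excluded copy could still be the immediate source.

**Answer 3.** Give the standard ranking, with a second that adds the recovered assignments that pass these checks. If short segments match both sets similarly, or cannot be tested, leave them unassigned.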